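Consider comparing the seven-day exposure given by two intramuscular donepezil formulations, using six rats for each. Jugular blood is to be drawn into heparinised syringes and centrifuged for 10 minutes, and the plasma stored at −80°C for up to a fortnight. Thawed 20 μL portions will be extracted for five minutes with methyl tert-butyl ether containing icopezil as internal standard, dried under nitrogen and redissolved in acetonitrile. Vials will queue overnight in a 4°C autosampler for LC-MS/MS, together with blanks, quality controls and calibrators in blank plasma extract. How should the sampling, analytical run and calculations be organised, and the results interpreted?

Plasma methods assume that the analyte survives collection, storage and the wait for injection. Rat plasma is rich in esterases, but donepezil has no ester or amide to hydrolyse. Its ketone, aryl ethers and tertiary amine should tolerate a fortnight at −80°C, brief thawing and a night at 4°C. Losses would need to be substantial and unequal between groups to change the comparison, which is unlikely. Stored plasma quality controls and injections at both ends of the queue provide sufficient confirmation.

Calibrators made in blank extract match the ionisation conditions but do not undergo extraction, so incomplete recovery could lower absolute concentrations. Donepezil is lipophilic and should extract well, and any constant fractional loss cancels between formulations. Quality controls spiked before extraction will show its size.

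The plan is sound as it stands. Each rat should be sampled before dosing, at about 0.5, 1, 2, 4, 8 and 24 hours, and then daily to 168 hours, using small volumes. Both groups should be interleaved in each run, bracketed by calibrators and quality controls, with blanks after high samples. Donepezil-to-icopezil area ratios are converted to concentrations by weighted regression. Each animal then supplies a Cmax, Tmax and trapezoidal AUC to 168 hours, and the formulations are compared by the geometric mean ratio of dose-normalised AUC with its confidence interval. That ratio represents a real difference, or similarity, in seven-day exposure. A lower, later peak with sustained concentrations indicates slower release, and if concentrations remain appreciable on day seven, a smaller AUC need not mean less eventual absorption.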